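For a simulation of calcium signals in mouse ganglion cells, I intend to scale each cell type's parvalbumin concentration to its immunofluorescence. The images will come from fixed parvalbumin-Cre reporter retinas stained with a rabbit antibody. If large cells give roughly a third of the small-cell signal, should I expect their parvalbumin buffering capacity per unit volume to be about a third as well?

Your model will say so, but the cells may differ. Those large cells can be dim with rabbit staining and bright with chicken staining, so another setup could change your prediction without changing which cells are positive. First label reporter-free retina with two independent antibodies at once, and switch their fluorophores in another piece to separate detection from reagent effects. Subtract background and compare the large-to-small ratios from the same cells. Use the ratio in your model if the stains agree. Otherwise, record it as labeling intensity for that rabbit setup and leave concentration as a free parameter.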